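**Study guide: when a low yield misleads**

A faint protein band from a mutant worm invites the conclusion that the mutant has less of that protein. But detergent-free extracts are usually spun first, and membrane-bound protein can leave with the debris. A shift into that pellet then looks like a shortage. Generally, sampling one compartment confuses a change of location with a change of amount.

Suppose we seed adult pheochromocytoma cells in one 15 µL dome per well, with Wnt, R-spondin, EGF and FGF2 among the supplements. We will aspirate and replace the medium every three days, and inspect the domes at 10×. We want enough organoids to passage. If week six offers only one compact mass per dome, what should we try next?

Again, a verdict on the total rests on one compartment.

| Worm extract | Tumour culture |
|---|---|
| Cleared liquid | Inspected dome |
| Discarded pellet | Surrounding floor and spent medium |
| Protein shifting into the pellet | Cells migrating outwards |
| Faint band | Apparently poor yield |

Changing the supplements could mean abandoning a recipe that works. Pheochromocytoma organoids can form outside the matrix from about day 14. The compact mass is probably the separate cluster produced when a network inside the dome contracts.

First, scan each well from wall to wall at 4×, and repeat weekly. Count outside organoids separately, and exclude dense clusters from the yield. Feed by hand from a clear spot, examining the withdrawn medium. Unlike a lysate, a culture can still grow, and first passage may take five to nine weeks. When it is ready, save the medium and rinse the floor before dissolving the dome, and give the cluster its own tube.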